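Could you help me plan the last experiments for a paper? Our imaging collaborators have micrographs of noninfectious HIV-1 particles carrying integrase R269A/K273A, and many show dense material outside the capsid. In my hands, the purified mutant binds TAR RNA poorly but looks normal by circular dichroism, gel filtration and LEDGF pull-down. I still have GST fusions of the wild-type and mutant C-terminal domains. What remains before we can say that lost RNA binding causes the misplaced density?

The integrase residues that bind RNA also bind the host protein INI1/SMARCB1, and R269A/K273A weakens both interactions about equally. Your controls cannot detect this, since the protein can remain folded and LEDGF binds elsewhere.

1. Purify His-SUMO-INI1 residues 183–304. Avoid the 183–265 fragment, which binds poorly.
2. Run parallel Alpha assays of your GST fusions against this fragment and biotinylated TAR. Use subsaturating concentrations and about 100 mM NaCl, because high salt preferentially weakens RNA binding.
3. Add W235F, which keeps both interactions, and W235E, which loses both.
4. For each partner, calculate retained binding as (mutant − background)/(wild type − background).
5. Confirm by co-immunoprecipitation with full-length integrase.

The INI1 value decides your claim. An RNA-selective mutant must keep it near wild type, judged against W235F and replicate scatter. Expect yours to fail that test. You can still publish the micrographs as evidence that this shared surface matters for maturation. Naming RNA as the cause would take independent evidence or a mutant that separates the two functions.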